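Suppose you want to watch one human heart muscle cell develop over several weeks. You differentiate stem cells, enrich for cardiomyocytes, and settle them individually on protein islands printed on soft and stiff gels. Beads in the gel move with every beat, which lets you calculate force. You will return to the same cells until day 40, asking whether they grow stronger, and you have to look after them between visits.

Most people would restore glucose once lactate purification ends, and at day 20 the bigger, stronger cells seem to prove them right. Later, though, those cells tend to weaken and die sooner, especially on stiff gels. So make the purification medium your maintenance medium. Use glucose-free RPMI with glutamine, B27 with insulin and 4 mM sodium DL-lactate, through replating and every two days thereafter, with no recovery period. Not every lab sees this advantage, so compare both feeds yourself, at each stiffness, right out to day 40.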